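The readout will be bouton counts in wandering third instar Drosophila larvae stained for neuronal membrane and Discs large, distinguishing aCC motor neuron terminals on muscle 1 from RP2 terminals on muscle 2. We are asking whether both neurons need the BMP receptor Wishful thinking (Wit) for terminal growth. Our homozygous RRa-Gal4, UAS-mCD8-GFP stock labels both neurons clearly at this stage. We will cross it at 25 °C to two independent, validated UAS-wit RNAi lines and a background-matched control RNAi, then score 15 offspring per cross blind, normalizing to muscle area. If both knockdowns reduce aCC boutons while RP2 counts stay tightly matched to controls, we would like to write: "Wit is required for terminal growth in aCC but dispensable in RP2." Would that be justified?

If RP2 really grows without Wit, we'd expect just that pattern, with fewer aCC boutons and normal RP2 counts in both knockdowns. So how else might we get it?

Off-target effects seem unlikely with two independent lines, and the matched control, blinding and muscle normalization cover background, scoring and size. Could we be counting the wrong terminals? These muscles have more than one input, but Discs large distinguishes the strongly outlined Ib boutons of aCC from the fainter Is boutons of RP2. And tightly matched counts would argue against noise hiding a large effect. The aCC half looks reasonable.

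The RP2 half depends on Wit actually being depleted there, though. We know the driver labels both neurons, but we know that from the homozygous stock, with two copies each of Gal4 and GFP. The larvae we'll score have one of each, with the RNAi construct also drawing on that Gal4. Expression could be weaker or patchier, and nothing says both neurons would be affected equally. Labs have had mixed results on whether RP2 fades with a single copy. If RP2 falls below the level needed for useful knockdown while aCC stays above it, we get our hoped-for result even though both need Wit.

Would the second RNAi line catch that? No, because it shares the driver. Validation shows that the hairpins can work, and the aCC phenotype would show that they work in aCC, but neither tells us about RP2. Seeing GFP in the offspring would help, although a stable membrane marker can be visible at Gal4 levels that leave plenty of receptor.

So we need something that differs between an RP2 that has lost Wit signaling and one that has kept it. Nuclear phosphorylated Mad should do that, since it depends on Wit in motor neurons. Timing matters too, because signaling early in larval life could support growth even if it is gone by wandering.

I wouldn't write "dispensable" from the counts alone. I'd run the crosses and measure phosphorylated Mad in GFP-identified RP2 and aCC nuclei of the knockdown and control offspring, at first and third instar. If it is near background in RP2 at both stages and boutons remain normal, the sentence becomes defensible for larval growth. Until then, I'd write, "RRa-driven wit RNAi reduced aCC bouton number without detectably affecting RP2."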